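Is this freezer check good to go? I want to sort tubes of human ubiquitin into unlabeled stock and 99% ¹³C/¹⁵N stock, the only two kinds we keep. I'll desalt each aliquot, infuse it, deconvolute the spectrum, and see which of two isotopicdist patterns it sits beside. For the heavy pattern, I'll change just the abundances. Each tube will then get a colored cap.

Salt adducts might seem the obvious nuisance, but your desalting step deals with those.

You are also asking a program to predict something far from what it was designed for, which can leave the prediction less accurate than the spectrum. On the limited evidence available, isotopicdist can shift heavily labeled protein peaks by over 15 ppm, probably through settings intended for natural abundance. That defeats a joint fit of carbon and nitrogen enrichment, which needs 1 ppm.

Your heavy pattern may well be shifted too, by something like 0.14 Da. But ubiquitin has 378 carbons and 105 nitrogens, so your two candidates lie about 480 Da apart. An error thousands of times smaller than that gap can't change a cap's color. Go ahead with the existing patterns, calling tubes near 8.56 kDa unlabeled and those near 9.04 kDa labeled.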